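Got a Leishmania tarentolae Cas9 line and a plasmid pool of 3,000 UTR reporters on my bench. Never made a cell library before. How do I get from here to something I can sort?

I'd use Cas9 to integrate the reporters at one defined locus, then select them as a pool. Episomes vary in copy number, which would swamp the UTR effects. Getting enough transformants is the bottleneck, so buy Lonza's Basic Parasite Nucleofector kit, which can give roughly 20 times more than homemade Tb-BSF buffer, on top of the gain from cutting.

1. Check the construct. It needs homology arms, a splice acceptor for the reporter, and an unused resistance marker with its own fixed UTRs. The 18S rRNA locus gives strong expression, but its repeats allow multiple insertions, so a single-copy site is cleaner if bright enough.
2. Sequence the plasmid pool as your baseline. Release the donor by digestion, since PCR can shuffle UTRs and barcodes.
3. Grow cells to mid-log in BHI with 5 µg/ml hemin at 26 °C, and run a kill curve.
4. Pilot with 100 million washed cells in 100 µl of kit reagent, adding 10 µg each of donor and guide template in 20 µl total. Pulse once in the kit's cuvette with Nucleofector 2b program X-001. Guide DNA templates only work if the line also expresses T7 polymerase; otherwise, supply guide RNA. Include a no-DNA control.
5. Recover in 20 to 50 ml for six hours, then plate dilutions on drug to count independent transformants before they multiply. Check about ten clones for correct integration and a single UTR each.
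6. Scale to about 300,000 transformants, or 100 per construct. A few cuvettes may do, but the kit's gain is uncertain in L. tarentolae with Cas9, so calculate from your pilot. If the number is impractical, optimize delivery or accept 30 per construct with more dropout.
7. Pool the transfections, plate a small sample to confirm coverage, and select in liquid until the no-DNA control is dead, usually one to two weeks. Carry at least 3 million cells at every passage, freeze aliquots early, and sequence to check representation.
8. Sort live, mid-log single cells into four bins, collecting about a million per bin, and sequence each alongside unsorted cells. Make two independent libraries if you can.

Before scaling up, put one known high and one known low UTR through the whole process. They show whether the sorter can resolve your range and, with the parental line, set your gates.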